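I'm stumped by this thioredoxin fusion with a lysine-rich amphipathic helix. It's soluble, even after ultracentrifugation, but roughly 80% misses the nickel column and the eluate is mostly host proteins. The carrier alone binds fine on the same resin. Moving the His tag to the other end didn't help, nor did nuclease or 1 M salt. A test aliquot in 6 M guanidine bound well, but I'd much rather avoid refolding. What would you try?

My best bet is that the helix drives the fusion into soluble oligomers or complexes with lipid and LPS, burying the tag. Small assemblies can survive ultracentrifugation, and this would explain why guanidine helps while moving the tag does not. The host proteins are probably just filling unoccupied resin.

I'd try sarkosyl first, a mild anionic detergent that can restore binding of cationic fusions without unfolding them. Add it to 0.2% before clarifying the lysate, and mix gently for 15 to 18 hours at room temperature with EDTA-free protease inhibitors. Include 0.2% in the elution buffer, then dialyse it out and check for clipping and aggregation.

It may not suit every fusion, so also incubate aliquots for 30 minutes with 1% DDM, 1% CHAPS or no additive, keeping 500 mM NaCl and 10 mM imidazole at pH 8. Batch bind for an hour and compare flow-throughs and eluates on a gel. If DDM or CHAPS works, wash with 0.05% or 0.5% respectively, then test whether the protein tolerates its removal. CHAPS is easier to dialyse away.

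The other possibility is that the helix packs against the carrier and masks the tag. Include aliquots with 1 and 2 M urea, which can loosen such contacts while thioredoxin stays folded. Gel filtration of the lysate, followed by an anti-His blot, will distinguish large assemblies from a masked monomer.

If none of these helps, try cation exchange at pH 7 without sarkosyl, or add a longer flexible linker and a His10 tag. Guanidine is also a gentler fallback than you might fear, because thioredoxin refolds readily and a lone helix has little to misfold. Bind in 6 M, wash gradually into native buffer on the column, and elute.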